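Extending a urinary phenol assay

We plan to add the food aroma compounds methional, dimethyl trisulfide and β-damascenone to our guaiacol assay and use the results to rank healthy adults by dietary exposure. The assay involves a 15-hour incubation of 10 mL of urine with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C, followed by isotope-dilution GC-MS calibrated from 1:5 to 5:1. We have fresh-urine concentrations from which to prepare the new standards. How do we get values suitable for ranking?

Likely problem: Standards based on fresh urine will usually be too dilute. Your incubation typically multiplies methional and dimethyl trisulfide by about ten to fifteen, even though they have no obvious group to conjugate. Damascenone rises too, perhaps twenty- to thirtyfold. Your ranking would then rest on ratios above the calibrated range.

Check: Quantify the targets in a single urine when fresh, after the full treatment and after incubation without enzyme. Also run enzyme in buffer alone. Correct for any enzyme-free increase or shorten the incubation. Subtract a high blank or replace the enzyme. If only the full treatment produces an increase, leave the values uncorrected.

First remedy to try: Prepare a mixture specifically for treated urine, supplying each standard at fresh concentration × 10 mL × expected rise. Revise those amounts against the pilot readings. People differ, so allow for repeating some samples with adjusted spikes.

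Interpretation: The urinary precursors of these three compounds are unknown, so their increases cannot be assumed to represent excreted dietary conjugates. Rank participants on in-range treated concentrations, and describe the increases as material released or formed by treatment.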